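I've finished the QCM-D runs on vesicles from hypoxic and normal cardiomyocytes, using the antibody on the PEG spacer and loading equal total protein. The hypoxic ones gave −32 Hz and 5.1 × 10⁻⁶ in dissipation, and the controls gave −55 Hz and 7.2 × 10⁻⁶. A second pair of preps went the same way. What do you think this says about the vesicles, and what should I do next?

My best bet is that the hypoxic preps contain fewer capturable vesicles per microgram of protein. Less antigen per vesicle, competing soluble antigen or a size difference could also explain the smaller signal.

The hypoxic ΔD/−Δf is higher, at 0.16 versus 0.13 × 10⁻⁶ per Hz, but that does not yet show they are softer. For tethered vesicles, −Δf tracks coverage while ΔD grows roughly as coverage^0.85, so the ratio falls as the surface fills. Compare a = ΔD/|Δf|^0.85 instead. With ΔD in units of 10⁻⁶, yours are 0.27 and 0.24, so loading probably explains about half the gap.

1. Replot your existing runs as log ΔD against log |Δf| at one overtone, omitting the noisy first few hertz. If both slopes are near 0.85, see whether the difference in a exceeds your prep-to-prep scatter. Otherwise, compare ΔD as both pass −30 Hz. Don't extrapolate the ratio to zero coverage, since the intercept depends on the range fitted.
2. Measure particle concentration and size by nanoparticle tracking. Fewer particles per microgram would explain weaker capture, while larger vesicles can raise a without being softer.
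3. Repeat at equal particle counts with at least three independent pairs, stopping at the same frequency shift. Include an isotype control, and clean up by size exclusion if protein per particle differs.
4. If capture remains lower, compare antigen levels by western blot at equal particle numbers, or capture through another marker.

If the curves stay separate for similarly sized vesicles, you have evidence of different mechanics or attachment, and AFM indentation would be worth doing.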